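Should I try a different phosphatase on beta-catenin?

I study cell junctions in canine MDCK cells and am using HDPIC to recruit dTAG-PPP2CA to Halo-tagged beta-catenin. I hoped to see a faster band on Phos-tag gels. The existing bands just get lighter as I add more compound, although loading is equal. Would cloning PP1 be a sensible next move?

Change the tags first. Chloroalkane Halo-dTAG bridges can deplete a target without detectably dephosphorylating it. TFEB-Halo fades this way, yet the same PPP2CA rapidly dephosphorylates TFEB through a non-covalent bromoTAG-dTAG bridge.

Measure total fusion against a loading control across doses, using matched cells with active enzyme, inactive H118Q or dTAG alone. Fading in all three implicates the compound. Then try bromoTAG-beta-catenin with 100 nM BDPIC for two hours. Success with your protein isn't guaranteed, so accept only a shift or reduced phospho-to-total ratio that needs both compound and active enzyme.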